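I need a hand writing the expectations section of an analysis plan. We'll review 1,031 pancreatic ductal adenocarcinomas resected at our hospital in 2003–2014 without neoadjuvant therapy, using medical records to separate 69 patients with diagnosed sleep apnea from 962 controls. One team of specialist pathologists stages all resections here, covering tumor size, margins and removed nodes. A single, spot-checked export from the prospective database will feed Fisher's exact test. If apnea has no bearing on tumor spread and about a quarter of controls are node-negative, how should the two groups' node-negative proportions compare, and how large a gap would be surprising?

I picture a tumor cell lodged in a lymph node. No neoadjuvant treatment kills it while it awaits surgery. It is removed, sits briefly, and is fixed in place, so the wait cannot turn its node negative. To be counted, though, its node must be found and sectioned.

Could it be missed more often in apnea patients because fewer nodes are examined? Raising node-negativity from 25% to 36% would mean missing an extra one in seven otherwise positive patients. With one specialist team handling both groups, I see no reason for such a selective shortfall, and recorded node counts allow an easy check.

That leaves sampling variation, dominated by the smaller group. A quarter of 69 is about 17 patients, and the standard error of the difference is roughly 5.4 percentage points.

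I would write that, absent an association, both groups should be about 25% node-negative, or roughly 17 of 69 and 240 of 962. Gaps of five points would be routine. A gap beyond about 11 points either way, corresponding to roughly nine or fewer, or 25 or more, node-negative apnea patients, would be surprising and near or past Fisher's two-sided 5% threshold.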